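An enlarged thymus can suffocate a mouse whose growth-promoting mutation was never deliberately switched on. The enzyme controlling the switch is supposed to require doxycycline, but acts in some thymic cells without it. Each change is permanent, and the altered cells multiply. In general, an imperfect barrier matters most when whatever crosses it can reproduce.

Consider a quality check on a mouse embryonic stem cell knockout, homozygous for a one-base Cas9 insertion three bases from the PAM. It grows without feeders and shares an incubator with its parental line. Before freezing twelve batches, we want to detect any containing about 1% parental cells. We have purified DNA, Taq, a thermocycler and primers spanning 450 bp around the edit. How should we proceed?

The natural choice, a nested reaction with a wild-type-specific primer, makes a single base the barrier. Every mistaken extension across it resembles a switched thymic cell: its descendants carry the primer's sequence permanently and multiply freely. With mutant template in great excess, pure batches could look contaminated and be destroyed.

The assay therefore needs tuning, because one-base indels can amplify in the customary 1.5 mM MgCl₂. Laboratories get differing results, particularly on whether heat alone prevents it. Design a 20-base primer along the protospacer, ending on the PAM's first base, and test it on wild type and a cloned mutant allele. Run an annealing gradient, and separately try 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ for 40–45 cycles, with 200 µM dNTPs and 0.5–1 ng outer product per 25 µl. Accept a condition only if pure mutant stays blank while a 1% wild-type mixture repeatedly gives a band.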